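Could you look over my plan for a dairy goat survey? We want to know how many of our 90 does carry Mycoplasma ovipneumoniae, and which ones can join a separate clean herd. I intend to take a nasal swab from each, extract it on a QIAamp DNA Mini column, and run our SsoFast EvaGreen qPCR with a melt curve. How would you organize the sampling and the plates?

Swab the nasopharynx, and test each extract both undiluted and at 1:10 in PCR-grade water. In domestic sheep, column extracts can inhibit an EvaGreen assay for this organism so badly that undiluted nasal DNA misses most infected animals. The substance responsible is unidentified. The effect is not established in goats, so guard against it while you check.

Pass a long cotton swab about 5 cm beyond nasal depth, adjusting for the doe's size. Use 2 µl of template per 20 µl reaction, and count amplification with the correct melt peak in either well.

Check about ten extracts early, including dirty negatives, alongside a no-template control. Uninhibited positives come up about 3.3 cycles later when diluted. Also spike extra wells of the negatives, and clean buffer, with about 100 target copies. A much smaller shift, repeatable dilution-only positives, or a lost or clearly late spike shows inhibition.

Dilution leaves some sheep infections undetected. Before any doe joins the clean herd, cross-check her nasopharyngeal extract by conventional 16S or nested rpoB PCR, and sequence any product.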